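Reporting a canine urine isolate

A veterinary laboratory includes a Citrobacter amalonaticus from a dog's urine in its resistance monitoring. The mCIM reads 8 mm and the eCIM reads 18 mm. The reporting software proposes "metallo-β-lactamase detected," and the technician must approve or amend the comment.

Amend it to "carbapenemase and enzyme class unconfirmed." Dense suspensions can let weak chromosomal serine enzymes degrade meropenem, and EDTA may merely suppress the bacteria. Evidence for this is sparse and comes from a related species, so check directly.

Measure carbapenem MICs and run carbapenemase PCR. Unless both confirm the call, compare imipenem with imipenem-relebactam in the mCIM, including serine and metallo-enzyme controls. A restored zone favors a serine enzyme. Sequence unclear isolates. Keep kennel precautions meanwhile, because genuine metallo-β-lactamase producers can also be PCR negative and ceftazidime-avibactam susceptible, with low carbapenem MICs.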